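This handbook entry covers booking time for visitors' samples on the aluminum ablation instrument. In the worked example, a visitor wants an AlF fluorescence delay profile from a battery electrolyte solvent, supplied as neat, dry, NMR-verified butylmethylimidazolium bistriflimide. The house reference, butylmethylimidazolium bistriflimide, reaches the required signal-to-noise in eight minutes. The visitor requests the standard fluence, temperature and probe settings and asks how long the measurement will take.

1. Compare the ions with those of the reference. A different anion can change AlF yield more than tenfold at similar fluorine exposure and would need its own measured response. Here both ions match, so the reference signal applies directly.

2. Book the usual eight minutes of averaging, because the same liquid under the same conditions should give the same signal. No pilot or extra allowance is needed.

3. Alternate with the reference as usual to track drift, and integrate over delay, stopping before wall-scattered AlF returns and inflates the result.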